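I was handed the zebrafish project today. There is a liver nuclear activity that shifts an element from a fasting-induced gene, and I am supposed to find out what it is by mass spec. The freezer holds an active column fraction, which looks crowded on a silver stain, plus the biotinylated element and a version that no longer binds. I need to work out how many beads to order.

Ordinarily I would compare one pull-down per DNA, but sticky liver proteins could drown my factor, and any factor clinging to mutant beads would make me dismiss it. I need both halves precleared and the control emptied of factor. So I'll order enough for four matched portions. One half meets mutant beads, then its supernatant meets fresh wild-type beads. The other goes in reverse order. I'll compare the second-round eluates. There is little precedent, so between rounds I'll check that only the mutant-bead supernatant still shifts strongly.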